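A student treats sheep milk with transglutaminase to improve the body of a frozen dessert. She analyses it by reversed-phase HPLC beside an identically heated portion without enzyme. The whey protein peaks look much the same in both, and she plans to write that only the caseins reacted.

Check the whey monomers by non-reducing SDS-PAGE before drawing that conclusion.

**Why are matching peaks insufficient?** Cross-linked products probably co-elute with whey proteins, replacing the signal of lost monomers or even enlarging the peaks.

**What should she compare?** She should run several enzyme doses beside her heated control, because the gel separates by size. Monomer bands that fade with dose reveal modification, and calibrated densitometry measures it.

**What can she claim without the gel?** She can state the peak areas, adding that whey protein survival has not been established.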